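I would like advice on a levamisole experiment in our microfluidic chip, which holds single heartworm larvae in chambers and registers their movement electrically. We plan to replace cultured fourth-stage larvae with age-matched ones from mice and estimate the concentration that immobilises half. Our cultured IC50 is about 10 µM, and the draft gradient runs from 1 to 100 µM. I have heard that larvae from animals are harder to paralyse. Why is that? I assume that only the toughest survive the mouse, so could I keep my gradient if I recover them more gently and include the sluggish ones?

The effect is real and large. Levamisole paralyses half of cultured larvae at around 10 µM, but mouse-reared larvae remain fully motile at 100 µM. Your whole gradient lies in a range where you should expect them to keep moving.

The reason is less clear than the effect. Selection during infection and recovery could contribute, as you suggest, but I would lean towards the cultured larvae being frail. Although they move for weeks, they are stunted, often fail to complete their moult and barely expand their *Wolbachia*. It is plausible that such larvae succumb more easily to a drug. I would therefore not count on gentler recovery to close the gap.

Find the range on the chip itself, as follows.

1. Set aside a few mouse-reared larvae and a few cultured ones of the same isolate and age. Apply one definition of immotility to both.
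2. Prepare vehicle and levamisole at 10 µM, 100 µM, 1 mM and 3 mM. These are 1, 10, 100 and 300 times your cultured IC50. Keep the vehicle matched throughout.
3. Check each solution in assay medium at assay temperature, and discard any concentration that precipitates.
4. Expose both groups in parallel for six days, then calculate the fraction immotile at each dose. Check that the vehicle controls are still moving.
5. If the mouse-reared larvae cross 50%, centre the full gradient there. If they never do, report their IC50 as greater than the highest usable concentration, without extrapolating a fit.

Do not simply multiply by the moxidectin factor, because the shift for one drug does not give you the shift for another. For now, draft a gradient reaching two to three logs above 10 µM, as solubility allows, with most chambers at the upper end. Load the main batch once the small run has shown you where to centre it.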